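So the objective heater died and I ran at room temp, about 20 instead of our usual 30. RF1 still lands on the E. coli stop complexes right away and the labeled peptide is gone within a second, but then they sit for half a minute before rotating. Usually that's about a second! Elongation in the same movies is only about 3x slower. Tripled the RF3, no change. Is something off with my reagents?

My best bet is the temperature, with nothing wrong in your reagents. After releasing their peptide, E. coli ribosomes appear to need an activation step before they can rotate, and RF3 doesn't speed it up. Its physical basis is unknown, but it is far more temperature sensitive than elongation. With RF1 and short peptides, expect roughly half a minute at 20°C and a second at 30°C. Prompt binding and peptide release show that RF1 and the stop complexes work, and threefold slower elongation is reasonable for a ten degree drop.

The quickest test is to run the same aliquots at 30°C, using a borrowed heater or another microscope. Measure the temperature at the coverslip, because an unheated immersion objective cools the field even on a warm stage, and prewarmed buffer cools almost immediately. If the wait returns to about a second, you have your answer.

If it stays slow when warm, suspect the nucleotide next. RF3 binds GDP tightly, so degraded GTP could hurt it more than elongation, and extra RF3 wouldn't help. Use fresh 1 mM GTP, preincubated with about 3 mM phosphoenolpyruvate and pyruvate kinase. The other candidate is an essentially dead RF3 aliquot, since tripling a partly active, limiting one should have helped. Compare no RF3, your current aliquot and a trusted one at 30°C, and replace yours if it looks like the no RF3 run.

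If you're stuck at 20°C, record for about six minutes with lower laser power, keeping 10 frames per second if you need the brief steps after rotation. Measure the bleaching lifetime and aim for about 300 seconds, since bleaching preferentially hides long waits. Time each wait from peptide loss. If RF1 is labeled, check whether it stays bound throughout, as it should during activation. You can also omit ribosome recycling factor so that RF1 rebinds, and analyze first and later bindings separately. Ribosomes that rebind RF1 are already activated, so with working RF3 they should rotate much sooner.

Keep these movies, but analyze them separately from your 30°C data. Once the heater is fixed, a series at 20, 25 and 30°C is worth an afternoon, as even a two degree drift could change this wait about twofold.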